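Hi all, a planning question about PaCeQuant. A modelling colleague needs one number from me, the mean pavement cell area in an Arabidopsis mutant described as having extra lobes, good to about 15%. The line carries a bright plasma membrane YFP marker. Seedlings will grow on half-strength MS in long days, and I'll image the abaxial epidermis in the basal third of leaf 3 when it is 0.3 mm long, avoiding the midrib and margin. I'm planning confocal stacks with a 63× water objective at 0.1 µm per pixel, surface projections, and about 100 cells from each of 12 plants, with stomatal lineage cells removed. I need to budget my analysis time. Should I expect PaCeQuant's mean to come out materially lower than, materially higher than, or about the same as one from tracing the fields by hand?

The two methods would see the same projections, so their means can diverge only through where they put boundaries or which cells they count. Extra lobes suggest a boundary problem, since narrow necks can be cut and long outlines magnify small offsets. However, the base of a 0.3 mm leaf is still proliferating, and its cells should be small and nearly polygonal. Lobing largely comes later, so the mutant's description says little about these fields.

Small cells raise a different concern, because automatic segmentation can exclude a boundary strip that a person tracing the wall's centre would include. Assuming a square cell 7 µm across, the width is 70 pixels. Losing one pixel on every side removes about 6% of the area. That would matter with coarse pixels, but at this sampling it sits inside the tolerance.

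Missed walls would merge cells and raise the mean. A bright membrane marker should label even recent divisions well, and surface projection limits false walls from the underlying tissue. Projection foreshortening affects both methods equally. Stomatal lineage cells are hard to recognise this early, but applying the same exclusions, including cells cut by the image edge, keeps that from separating the results.

The remaining difference is that PaCeQuant discards regions below a minimum size, whereas a person would keep any recognisable cell. A limit suited to expanded tissue could remove the smallest cells and inflate the mean. The assumed cell covers a substantial 4,900 pixels, and the limit is adjustable, so this is a setup risk and no reason to predict bias.

The expectation, with moderately high confidence, is about the same mean, probably within 10% of hand tracing. Budget for automated analysis, after checking on one field that the minimum size setting retains the smallest real cells.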